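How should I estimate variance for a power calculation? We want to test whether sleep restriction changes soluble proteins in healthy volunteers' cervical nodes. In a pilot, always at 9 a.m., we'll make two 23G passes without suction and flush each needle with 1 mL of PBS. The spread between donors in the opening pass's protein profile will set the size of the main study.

Best answer: Time of day is the obvious nuisance, and your fixed appointment covers it. But your variance also includes how much of a barely visible sample gets collected. Once that is made up to a standard volume, uneven recovery looks just like differences between people. Here each needle contributes only microliters to a milliliter, and first passes seem especially erratic. You would probably overestimate biological variation and recruit more volunteers than better sampling would require.

Base both the pilot and the study on the second pass's first flush, using a fresh needle in the same node. It tends to recover more protein, more consistently, for reasons not yet established. Keep reddish samples, since blood contamination doesn't appear to drive the signal, and verify this in a subset with finger-prick blood put through an identical needle and 1 mL flush. The data are too sparse to supply a correction factor, so calculate your sample size from your own second-pass variance.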